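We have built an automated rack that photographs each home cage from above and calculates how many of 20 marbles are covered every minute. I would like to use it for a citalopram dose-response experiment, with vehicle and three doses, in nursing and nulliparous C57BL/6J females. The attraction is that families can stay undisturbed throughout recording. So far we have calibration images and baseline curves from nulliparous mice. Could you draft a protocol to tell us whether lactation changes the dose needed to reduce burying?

The essential change is to record mothers without their litters. A dam with pups buries about one marble in 20, and a camera cannot resolve a decrease that has no room to occur. Every dose would give a nearly flat trace, which you might mistake for drug resistance. You can keep the rack, because separation raises burying in home cages as well as novel ones.

1. Standardize litters to six pups and record on postpartum day 10.
2. Pilot untreated mothers with and without pups. Subtract the pups-present mean from the separated mean to estimate the available range. Your nulliparous curves cannot supply it.
3. Allow about 16 × (SD / expected difference)² animals per group for 80% power in a pairwise comparison. Detecting an interaction of the same size takes more.
4. Randomize within each reproductive state, and choose doses from lactating animals. Consider bracketing 5 mg/kg/day, given intraperitoneally for five days and ending 30 minutes before recording. This can bring separated dams close to the pups-present level without affecting nulliparous females.
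5. Move pups to a warm container in another room, where their ultrasonic calls cannot reach the mother. Keep separation time constant, and test nulliparous mice singly too.
6. Give each adult 30 minutes on 5 cm of sawdust, add the marbles, and record for 20 minutes. Use the final number at least two-thirds covered, checking the software against hand counts.
7. Verify that vehicle dams score well above zero to two, then test the state-by-dose interaction.
8. Compare rotarod and activity within each state, since mothers ordinarily move less.

Describe the outcome as burying during pup separation, which may differ from baseline anxiety. The evidence is thin and confined to healthy dams of this strain near peak lactation, so your pilot matters. If families must remain together, choose a different primary outcome.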